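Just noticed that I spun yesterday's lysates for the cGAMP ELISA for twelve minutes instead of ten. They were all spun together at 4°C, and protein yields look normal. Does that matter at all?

No, two extra minutes at 4°C won't matter. The spin only pellets debris, while cGAMP is a small, soluble molecule that stays in the supernatant, and all your samples were treated alike. Note the actual time in your notebook and run the ELISA as planned.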